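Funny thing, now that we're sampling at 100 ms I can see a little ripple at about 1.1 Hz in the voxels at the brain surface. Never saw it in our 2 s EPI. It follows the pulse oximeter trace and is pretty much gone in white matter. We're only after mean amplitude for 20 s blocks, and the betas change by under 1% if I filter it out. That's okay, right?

Yes, that's fine. It's ordinary cardiac pulsation, at about 66 beats per minute, and it is strongest at the surface because that's where the pial vessels and CSF are. It was in your 2 s EPI too, but aliased to a lower frequency, where it looked like noise.

With 20 s blocks, each block averages over about 22 heartbeats, and the ripple is far above your task frequency. A change of under 1% in the betas confirms that it isn't affecting your amplitudes, so you can leave it in or filter it out. Just do the same for everyone, and if you filter, apply the same filter to the design matrix.

If you report single-run t values, make sure the noise model copes with the autocorrelation at 100 ms, since a simple AR(1) may not. Group tests on the betas don't have that problem. Keep saving the oximeter trace, as it costs nothing, and carry on as you are.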